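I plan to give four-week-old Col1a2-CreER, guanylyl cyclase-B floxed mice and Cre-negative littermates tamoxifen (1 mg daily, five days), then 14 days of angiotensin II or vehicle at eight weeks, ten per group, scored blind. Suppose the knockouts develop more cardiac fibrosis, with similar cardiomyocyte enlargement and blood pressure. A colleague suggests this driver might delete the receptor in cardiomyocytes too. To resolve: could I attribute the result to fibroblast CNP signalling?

Let's ask what the fibrosis score actually sees. It reports collagen, whichever cell started the process, so stressed cardiomyocytes could raise it even if fibroblast CNP signalling did nothing.

For that explanation to work, we would need substantial receptor deletion in myocytes. Col1a2 regulatory sequences are active mainly in fibroblasts, and we give tamoxifen at four weeks, long after the cardiac lineages have separated and before angiotensin stress begins. Occasional recombined myocytes would hardly change the whole heart. We might also expect extensive myocyte deletion to alter hypertrophy, yet enlargement is similar. That is supporting evidence, although not proof.

Could Cre activation itself cause scarring, given that our controls lack Cre? We have about three weeks of recovery, and the vehicle-treated knockouts would reveal lasting injury. An effect appearing only with angiotensin is possible but unlikely. Similar blood pressure also argues against greater load.

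So yes, we can reasonably attribute the extra fibrosis to loss of CNP signalling through fibroblast guanylyl cyclase-B, given normal collagen in vehicle-treated knockouts and effective deletion. Showing that the CNP-induced cyclic GMP response is lost in isolated fibroblasts but retained in myocytes would document this and answer our colleague directly.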